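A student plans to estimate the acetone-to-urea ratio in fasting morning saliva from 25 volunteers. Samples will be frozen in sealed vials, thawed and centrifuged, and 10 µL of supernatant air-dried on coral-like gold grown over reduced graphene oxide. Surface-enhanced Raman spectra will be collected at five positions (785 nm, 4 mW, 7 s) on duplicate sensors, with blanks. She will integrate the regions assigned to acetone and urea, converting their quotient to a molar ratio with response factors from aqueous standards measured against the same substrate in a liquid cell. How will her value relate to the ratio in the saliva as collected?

I first ask what drying a drop assumes: that the water leaves and the analytes stay. That suits urea, which is a nonvolatile solid. Acetone boils at 56 °C and escapes readily even from dilute solution. Sealed freezing protects it during storage, but that protection ends when the drop is placed on the sensor.

Would evaporation merely make the signal depend on the delay before measurement? A 10 µL drop takes roughly tens of minutes to dry, while acetone can diffuse through its depth in minutes. Dilute acetone is also tens of times more volatile than water, relative to their proportions in the liquid. It should therefore be almost entirely gone before the spot is dry, and standardising the delay would only standardise the loss.

Could the gold or reduced graphene oxide hold it? They would have to retain most of it to preserve the ratio. Acetone binds weakly at room temperature, and at roughly micromolar levels it competes with millimolar urea, salts and abundant protein. I would expect traces at most. The liquid-cell standards keep their acetone, so their response factors cannot correct for this loss.

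I also wonder what she would then be integrating. Acetone's bands near 790 and 1,710 cm⁻¹ lie in regions where other salivary constituents, including proteins, lipids and nucleic acid components, can contribute. Clean blanks would not remove those contributions, and duplicate sensors could agree well on a signal containing no acetone.

Her value will therefore have no useful relationship to the ratio as collected. The true acetone contribution will be near zero, while any apparent ratio will mostly reflect background and could even exceed the real one. She should measure acetone from sealed aliquots by headspace gas chromatography and assay urea separately. Drying acetone-spiked and unspiked saliva side by side would show the problem, as I expect their spectra to be essentially indistinguishable.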